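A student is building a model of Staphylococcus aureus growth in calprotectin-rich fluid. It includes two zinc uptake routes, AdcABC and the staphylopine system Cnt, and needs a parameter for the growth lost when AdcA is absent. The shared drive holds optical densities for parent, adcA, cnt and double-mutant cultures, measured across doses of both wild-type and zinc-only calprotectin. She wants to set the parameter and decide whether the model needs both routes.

A hasty fit to the zinc-only readings could build in a dependence on AdcA that cells facing native calprotectin do not have, distorting every later prediction.

**1. Which readings should set the parameter, and how?**

She should use the wild-type series, because that is the protein being modeled. After subtracting blanks, she divides each strain's treated density by its untreated density to obtain R. The fractional loss at each dose is 1 − R(adcA)/R(parent).

**2. Could she pool the series after correcting for zinc capacity?**

No, because the proteins create different metal environments. The variant leaves manganese and iron unbound, which seems to impede zinc delivery by staphylopine and increase reliance on AdcA. Rescaling the dose cannot remove that difference. The evidence for this effect is limited, so she should plot the two series separately to see whether her strain shows it.

**3. If the loss is near zero, can she drop AdcABC from the model?**

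That result alone is insufficient, since Cnt may be compensating. If the double mutant grows worse than either single mutant with wild-type protein, the routes overlap and both belong in the model.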